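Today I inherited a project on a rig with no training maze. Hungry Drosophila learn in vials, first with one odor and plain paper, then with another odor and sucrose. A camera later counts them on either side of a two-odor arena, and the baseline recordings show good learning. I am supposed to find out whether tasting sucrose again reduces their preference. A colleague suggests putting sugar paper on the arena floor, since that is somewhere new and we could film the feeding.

Filming is tempting, but "somewhere new" is the wrong criterion. Sucrose in housing-type vials weakens learned approach even when training also happened in vials, while sucrose in T-maze tubes leaves it intact. Nobody knows which feature of the vial counts. Our arena might behave like a maze, and a negative result there would tell me little.

So the sugar goes into fresh copies of the housing vials. I must not borrow our scented training vials or introduce another smell, as a novel odor with the sugar preserves the original memory.

First, I will standardize housing on both sides of training: 25 ml vials, 3 ml of 1% agar, one filter paper strip, about 23°C and 60% humidity. Next, I will line matching vials with paper carrying dried sucrose, our training sugar, and make blanks with bare paper.

At hour three, the groups get five minutes in their lined vials, side by side, and I will swap which goes first each run. Anything from two to ten minutes should do. They then wait on sugar-free agar until the camera test at hour six.

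My index is the count on the rewarded side minus the count on the other, over all flies. Two sets with opposite odors rewarded average into one replicate, and I want ten or more per condition. The blanks must still show memory. To rule out simple fullness, I also need a group fed ordinary food for five minutes and one given sucrose three hours before training. Both should perform normally.

This approach rests on one laboratory's work over about a day, so I should confirm that our camera picks up the drop. If it does not, containers and lingering odors are my first suspects. Only then will I try arena feeding, with vials alongside. I will report weaker expression, because the underlying trace may persist.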